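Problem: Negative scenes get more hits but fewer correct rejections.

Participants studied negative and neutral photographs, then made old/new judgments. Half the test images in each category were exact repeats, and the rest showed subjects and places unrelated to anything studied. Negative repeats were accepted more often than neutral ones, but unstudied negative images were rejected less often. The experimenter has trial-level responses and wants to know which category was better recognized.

Every unstudied image in this test is unrelated to the study set. That matters because old/new scoring becomes ambiguous when a test includes close variants of studied images. A variant may be called "new" because a change was noticed or because its original never came to mind, and separating those calls for a "similar" option with its own score. Your unstudied images have no originals to retrieve, and your question concerns ordinary recognition. Two options are appropriate, so use standard signal detection analysis.

1. For each participant and category, calculate the hit rate, H = P(old | repeat), and the false alarm rate, F = P(old | unstudied). Use each category's own unstudied images, since a pooled baseline would hide the difference you noticed.

2. Prevent rates of zero or one, which give infinite scores. Add 0.5 to each count of "old" answers and 1 to each trial total, doing so for everyone.

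3. Calculate sensitivity as d′ = z(H) − z(F), where z is the inverse of the standard normal cumulative distribution.

4. Calculate the criterion as c = −[z(H) + z(F)]/2. Lower values indicate greater willingness to answer "old."

5. Compare categories on each measure with a paired test, and report confidence intervals alongside the raw rates. Higher d′ indicates better recognition under the usual equal-variance assumption. Lower c with little change in d′ suggests that negative images simply attract more "old" answers.

6. Before crediting any difference to unpleasantness itself, obtain independent valence and arousal ratings for all images, since negative ones are often more arousing. Within each category, compare high- and low-arousal halves matched on valence.

Hits and false alarms rising together do not indicate a faulty task. The responses you already have can answer the question, and nobody needs to be retested.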